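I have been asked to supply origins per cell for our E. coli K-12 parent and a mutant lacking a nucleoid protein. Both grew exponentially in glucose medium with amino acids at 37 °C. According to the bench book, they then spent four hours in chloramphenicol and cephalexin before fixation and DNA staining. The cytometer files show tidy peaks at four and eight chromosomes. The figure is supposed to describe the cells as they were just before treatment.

Before averaging anything, I need to ask whether initiation stopped when the drugs went in. Chloramphenicol halts translation almost immediately, yet origins keep firing for longer than in rifampicin, possibly because transcription continues. Some of my eights may have been fours. Those late rounds finish too, so tidy peaks cannot reassure me.

I will label these files "chromosomes per cell after chloramphenicol runout". Assuming division stopped and forks finished, they give upper bounds, perhaps a quarter too high.

For the figure, I need fresh exponential cultures:

1. I will add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together.
2. I will incubate for about four hours and confirm that the peaks are discrete and no longer changing.
3. I will calculate Σ n·f(n), where f(n) is the fraction of cells with n chromosomes.

Laboratories disagree about this bias, so I cannot simply divide it out. I will check it by giving half of each culture chloramphenicol (200 µg/ml) with cephalexin instead and taking the ratio of the means. If the mutant's peaks will not resolve in rifampicin, I will not report an origin count for it.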